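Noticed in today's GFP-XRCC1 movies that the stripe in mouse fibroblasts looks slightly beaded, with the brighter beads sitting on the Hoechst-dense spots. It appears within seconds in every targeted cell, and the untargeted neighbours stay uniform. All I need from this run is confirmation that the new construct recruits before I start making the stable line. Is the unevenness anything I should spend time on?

No, your construct recruits, and you can start the stable line. A stripe within seconds in every targeted cell, with uniform neighbours, is just what GFP-XRCC1 should give.

The Hoechst-dense spots in mouse nuclei are chromocentres, which are clusters of pericentromeric heterochromatin. They pack more DNA into the laser's path, and their AT-rich repeats bind plenty of Hoechst, which sensitises them further if it's present during irradiation. More damage there brings in more XRCC1, hence the beads.

Save a representative movie with the laser settings as your reference. When you pick clones or sort, favour low to moderate expressers, since excess free GFP-XRCC1 reduces stripe contrast.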